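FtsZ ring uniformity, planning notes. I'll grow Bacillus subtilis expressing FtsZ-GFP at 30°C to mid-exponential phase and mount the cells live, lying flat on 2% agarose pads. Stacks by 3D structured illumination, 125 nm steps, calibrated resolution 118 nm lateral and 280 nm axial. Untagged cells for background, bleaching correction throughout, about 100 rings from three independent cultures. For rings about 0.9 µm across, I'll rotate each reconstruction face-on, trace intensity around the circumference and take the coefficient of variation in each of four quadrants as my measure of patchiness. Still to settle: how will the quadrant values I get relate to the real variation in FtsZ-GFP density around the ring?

The geometry matters here, because a rod lying flat holds its ring upright. At the top and bottom, the circumference runs laterally and is resolved at 118 nm. At the two sides, it runs along the optical axis and is resolved at 280 nm. Rotating the reconstruction carries that blur with it.

Your ring is about 2.8 µm around, so each quadrant spans 0.7 µm. That is roughly six resolution elements at the top or bottom, but only about three at the sides. For patches repeating every 400 nm, a rough Gaussian estimate retains 70% of the contrast laterally and 20% axially. Curvature softens this difference, but a twofold gap in coefficient of variation is plausible. Finer steps would not recover the detail, and neither would background or bleaching correction.

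Your values will therefore generally understate real variation, and unequally: top and bottom will look patchy and the sides smoother, even if the ring is equally patchy throughout. Quadrants with boundaries at the top and sides would merely conceal the bias by mixing it. Use arcs centred on the top and bottom as your best estimate, and check them against simulated rings blurred with your measured point spread function. To compare the whole circumference, stand cells upright in agarose microholes so the ring lies in the imaging plane.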